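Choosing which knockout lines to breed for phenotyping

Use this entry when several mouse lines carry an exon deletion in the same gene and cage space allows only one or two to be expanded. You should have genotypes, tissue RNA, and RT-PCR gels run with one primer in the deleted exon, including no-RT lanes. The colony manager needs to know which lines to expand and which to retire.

Never retire a line on band size alone. Retrocopies, which are spliced mRNAs reinserted as DNA, survive the deletion. When transcribed, they can give a full-sized product in a sound knockout while no-RT lanes stay empty.

1. Query the genome with the spliced mRNA for intronless matches. Include other genes' introns and alternative assemblies, because copies are easily missed. If no transcribed copy fits the primers, expect blank lanes.
2. Align any copies with the parent and select an enzyme that cuts only the parental amplicon, since length will not separate them.
3. Run cut and uncut products from each line and from wild types. Include pure parental product, because incomplete digestion mimics a copy.
4. Sequence several clones from each knockout band, because bands can be mixtures and heteroduplexes can resist cutting. Parental sequence calls for checks on contamination, genotyping and the deletion itself.
5. Amplify with primers outside the deletion, since the first pair cannot see exon-skipped message.
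6. Expand lines that lack parental fragments and have no potentially functional skipped transcript. Record any expressed copies without assuming that they are inert or that they compensate.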